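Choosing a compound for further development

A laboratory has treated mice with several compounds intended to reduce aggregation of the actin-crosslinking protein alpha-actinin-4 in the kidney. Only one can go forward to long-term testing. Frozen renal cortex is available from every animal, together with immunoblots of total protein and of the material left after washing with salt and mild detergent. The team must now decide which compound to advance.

The usual approach rewards the compound giving the faintest pellet band. However, mildly washed pellets retain actin and probably its partners, so the winner might simply displace functional protein, even while aggregates accumulate.

Base the choice on a stringent fraction instead. Using pilot tissue, adjust successive Triton, sucrose, salt with DNase, and sarkosyl treatments until actin cannot be detected but a known aggregate persists. Both conditions are required. Rank the compounds by the target left in this fraction. Whether the ranking will change is uncertain, so compare it with the original.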